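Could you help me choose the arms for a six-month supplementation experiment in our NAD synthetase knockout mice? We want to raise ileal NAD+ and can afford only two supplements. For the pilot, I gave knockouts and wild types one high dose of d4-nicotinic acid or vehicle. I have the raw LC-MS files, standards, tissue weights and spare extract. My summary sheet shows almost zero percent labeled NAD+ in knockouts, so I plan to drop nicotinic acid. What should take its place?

Keep it on your shortlist until you know whether it enlarged the pool. Your sheet cannot tell you that. Gut BST1 can take the riboside made from your tracer and trade its ring for ordinary nicotinamide. That yields nicotinamide riboside and then NAD+, bypassing the missing enzyme and leaving the deuterium behind.

First, reopen the files and express NAD+ M+0 through M+4 in pmol/mg, with natural-abundance correction. For each genotype, take dosed minus vehicle means for total, unlabeled and labeled NAD+, with confidence intervals.

Let the knockout total decide. Retain nicotinic acid if the gain is worthwhile, drop it if the interval excludes a worthwhile gain, and extend the pilot if you cannot tell.

Next, run the spare extract for both ribosides and nicotinamide. An M+0 gain accompanied by extra labeled nicotinic acid riboside and unlabeled nicotinamide riboside points to exchange.

Finally, try your intended feeding dose briefly before committing six months. BST1 needs millimolar riboside to work near capacity, and the slim evidence for this route concerns large single doses.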